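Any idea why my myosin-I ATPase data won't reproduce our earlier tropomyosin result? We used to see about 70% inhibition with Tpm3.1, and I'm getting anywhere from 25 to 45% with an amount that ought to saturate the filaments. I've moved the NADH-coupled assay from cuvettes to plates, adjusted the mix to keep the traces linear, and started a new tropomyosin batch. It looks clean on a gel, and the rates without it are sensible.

My first suspect is the adjusted mix leaving filaments partly bare, since Tpm3.1 binding is steeply cooperative and sensitive to salt and magnesium. Pellet actin with Tpm3.1 in both mixes at assay concentrations, including the old batch if available.

- If coverage drops only in the new mix, restore the salt and free magnesium (extra ATP chelates it), or try two to three times more Tpm3.1.
- If the new batch binds poorly in both, check its concentration and intact mass. Different N-terminal acetylation or clipped ends can escape a gel and may require a new prep.
- If coverage is fine, compare one mixture in plate and cuvette at matched temperature, subtracting myosin-free background.

Preincubate for 30 minutes and keep Tpm3.1 at several micromolar in the final well, because dilution strips it off.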